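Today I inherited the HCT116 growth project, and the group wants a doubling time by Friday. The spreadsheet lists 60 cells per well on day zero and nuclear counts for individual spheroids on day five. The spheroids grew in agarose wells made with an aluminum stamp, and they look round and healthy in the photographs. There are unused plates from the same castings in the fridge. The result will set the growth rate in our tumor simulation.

Assuming exponential growth, doubling time is t/log₂(N/N₀), where N is the final count. So I need to trust N₀, and 60 only tells me the most it should be.

Withdrawing the stamp may have left torn walls that snag cells, nonadhesive as agarose is. A polished stamp wouldn't rule that out. Up to about half could be held back, mostly for days. Losing half would hide one whole doubling and make growth look too slow. That figure is too weakly supported to plug in, so I'll use the spare plates.

I'll count about ten dispenses of stirred suspension, then seed labeled cells. At a fixed starting time, I'll image several wells per casting from rim to base. N₀ is cells delivered minus cells outside the aggregate, and t runs from that moment. Nuclear counts in a few early aggregates will check it.

I'll report N₀ beside the seeded number, with its standard deviation, well count and time, noting that it comes from sister plates. Until then, any doubling time is provisional because incorporation wasn't measured.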